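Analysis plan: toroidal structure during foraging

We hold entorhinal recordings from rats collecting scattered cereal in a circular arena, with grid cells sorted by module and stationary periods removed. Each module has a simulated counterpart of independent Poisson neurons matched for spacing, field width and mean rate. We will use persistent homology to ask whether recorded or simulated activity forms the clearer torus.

The primary analysis will process every dataset identically under two selections: its 15,000 most active vectors and 15,000 random vectors. Either alone could determine the winner, because random sampling largely hides recorded tori while strengthening plain Poisson ones, and activity selection favors recordings.

A control simulation will multiply all rates by a shared, rectified sum of cosines at the recorded spectral peaks, normalized to mean one. We expect it to follow the recordings. Because the effect's size is uncertain, we will run 20 simulations and draws, reporting all six combinations and any reversed ranking.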